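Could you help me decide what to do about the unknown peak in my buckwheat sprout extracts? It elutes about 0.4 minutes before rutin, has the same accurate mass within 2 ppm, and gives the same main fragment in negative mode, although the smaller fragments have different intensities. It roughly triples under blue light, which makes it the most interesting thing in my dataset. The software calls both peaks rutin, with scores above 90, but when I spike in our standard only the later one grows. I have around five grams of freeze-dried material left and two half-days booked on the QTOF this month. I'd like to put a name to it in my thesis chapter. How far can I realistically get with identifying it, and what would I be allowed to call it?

You can realistically reach "a quercetin deoxyhexosyl-hexoside, isomeric with rutin" (MSI level 3), provided the main fragment is m/z 300 or 301. Your spike shows it isn't rutin. My leading candidate is quercetin 3-O-robinobioside, which is reported in buckwheat and typically elutes just before rutin on C18, so order that standard now.

- Use the first session to compare both peaks at about 10, 20 and 40 eV in both polarities. Fragments at m/z 151 and 179 support quercetin, and a strong 300 radical ion supports 3-O substitution. Fragmentation alone won't reliably distinguish galactose from glucose.
- Use the second to spike in the new standard, ideally on two column chemistries. Matching retention and MS/MS justify the full name at level 1.
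- If it doesn't match or can't be bought, collect the peak by HPLC, hydrolyze it in 2 M TFA at 110 °C for about two hours, and compare the sugars with standards. The fraction must be free of rutin, which would contribute glucose.

NMR needs roughly a milligram of pure compound, so save most of your powder and grow more under blue light if necessary.

Without a standard, write "a rutin isomer, tentatively quercetin 3-O-robinobioside" and report amounts as rutin equivalents. The threefold response stands whatever its name.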